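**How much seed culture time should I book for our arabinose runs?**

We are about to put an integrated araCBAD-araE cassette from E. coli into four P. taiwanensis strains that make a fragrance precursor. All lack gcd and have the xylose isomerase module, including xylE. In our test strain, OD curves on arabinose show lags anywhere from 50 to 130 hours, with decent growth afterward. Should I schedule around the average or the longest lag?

I would hold off on both the schedule and the transfer. That spread probably reflects the wait for mutants to take over, so each production run could end up with a different genotype.

Your likeliest problem is araE. In this background it can impair arabinose growth even at one copy under native regulation, and araCBAD alone can support good growth. Booking more time leaves that defect in all four strains.

Streak several independent late cultures, retest the colonies on arabinose, and sequence the cassette in those that start promptly. If one gene keeps acquiring stops or frameshifts, remove it. If you find missense changes, use a deletion to see whether the gene is still needed.

Assuming araE is responsible, put just araC and araBAD, with their shared promoter region, into the unevolved parent. Once its lag and its slope of ln(OD) against time match the isolates, transfer that module and base your bookings on the new strains' curves.

Not every lab sees the same effect, so check both versions at your working sugar concentration.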